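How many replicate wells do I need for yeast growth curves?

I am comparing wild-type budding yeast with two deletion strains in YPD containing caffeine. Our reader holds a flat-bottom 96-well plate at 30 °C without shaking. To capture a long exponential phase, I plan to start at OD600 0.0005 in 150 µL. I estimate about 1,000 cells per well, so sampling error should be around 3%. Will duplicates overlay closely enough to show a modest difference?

Best answer: Don't count on it. Your arithmetic is right, but it describes only how many cells enter each well. Yeast sink and divide where they land, so an inoculum that thin becomes scattered microcolonies. The beam crosses just part of the floor, and wells with equal cell numbers give different curves depending on where their colonies sit.

Change the inoculum before adding replicates. Start log-phase cells near a final OD600 of 0.01, based on a standard spectrophotometer, so that they form a continuous lawn. Use 200 µL, because smaller volumes encourage mounding. Combine 100 µL of cells at 0.02 with 100 µL of double-strength caffeine, and pipette gently three to six times. Read every 15–30 minutes and leave shaking off, since simple agitation can clump cells.

That density is a starting point and may need adjusting for your reader. Try 0.003, 0.01 and 0.03 in at least four wells each, and inspect the bottoms the next day. Keep the lowest density that gives both an even lawn and overlapping curves.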